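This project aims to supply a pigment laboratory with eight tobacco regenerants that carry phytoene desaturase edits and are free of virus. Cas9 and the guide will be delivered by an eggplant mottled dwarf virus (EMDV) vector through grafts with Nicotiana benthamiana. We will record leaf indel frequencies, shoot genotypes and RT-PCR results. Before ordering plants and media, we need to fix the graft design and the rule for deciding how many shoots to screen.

Design. Every graft will have a tobacco rootstock and an N. benthamiana scion. Placing tobacco on top, in the hope that its growing shoot will draw in virus, gives only about a third as much leaf editing with this guide. Heavier infection of rootstocks is a likely reason, although leaf age could also explain it. Survival is high either way and will not guide the choice.

Delivery. Working in insect-proof containment, we will join six- to eight-week-old plants with wedge grafts. After seven days at 27°C, 80% humidity and constant light, they will move to 25°C and 16-hour days. We will then rub sap from vector-infected N. benthamiana onto two scion leaves. Symptoms should reach the upper scion in about two weeks and the tobacco about two weeks after that.

Leaf measurement. We will sequence amplicons from young tobacco leaves with symptoms, and report the indel frequency for each graft.

Sample size. We will predict the edited fraction of shoots as half the leaf frequency. A leaf value of 50% would thus predict 25%, so eight edited shoots would require at least 32 regenerants, rather than 16. Our plants must also be virus-free, and about one regenerant in ten meets both conditions. We will therefore budget for at least 80.

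Culture. Leaf discs will grow without selection on Murashige and Skoog medium containing 1 mg/L benzylaminopurine for four to six weeks, followed by hormone-free rooting. The budget assumes no gain from antivirals, whose benefit with EMDV is unproven.

Scoring. Each regenerant will be genotyped at all target copies and tested by RT-PCR. After the first 25, we will recalculate the total as eight divided by the fraction passing both tests, screening further before recalculating if none passes.

Inheritance. Fertile edited plants will be selfed and their seedlings given both tests, because chimeric edits may not transmit. We will continue regeneration until eight plants qualify.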